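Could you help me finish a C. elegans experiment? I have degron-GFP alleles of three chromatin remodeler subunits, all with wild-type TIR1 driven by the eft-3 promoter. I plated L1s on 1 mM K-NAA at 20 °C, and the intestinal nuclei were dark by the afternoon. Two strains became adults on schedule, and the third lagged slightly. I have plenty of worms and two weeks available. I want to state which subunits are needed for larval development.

Spend that time testing all three strains on IAA and K-NAA separately, each at 4 mM. A target can give no arrest on one auxin and substantial arrest on the other, or arrest at different stages. Neither is reliably stronger, and dark intestinal nuclei cannot predict the outcome, possibly because other cells determine arrest. Raising IAA from 1 mM to 4 mM can also uncover phenotypes.

1. Pour four sets of plates: 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium. Adding 10 mL of 400 mM IAA in ethanol per liter gives 1% ethanol, so use that amount in its control.
2. Put each tagged strain and the TIR1-only parent on every set. The parent checks for toxicity. A known arresting strain can validate the plates, but it cannot tell you which auxin suits your subunits.
3. Start at least 100 synchronized L1s per condition. Record stage and percent arrest daily through day four, which will help separate delay from arrest in your slow strain.
4. Examine the gonads of any adults, since worms can mature and still be abnormal.
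5. Check GFP in several tissues after at least two hours. Depletion can take that long if the TIR1 construct carries a degradable reporter.
6. Repeat the experiment in the second week.

Call a subunit required if either auxin causes reproducible arrest while controls remain healthy, whatever happens on the other. Write "no requirement detected" only when both give normal development and verified depletion. If GFP persists or cannot be measured, a negative is inconclusive. Follow up any negative central to your paper with a null allele, because undetectable protein may be enough for growth.

Only a few proteins have been compared this way, so how often the auxins disagree is unknown. Your parallel plates will answer that for these subunits.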